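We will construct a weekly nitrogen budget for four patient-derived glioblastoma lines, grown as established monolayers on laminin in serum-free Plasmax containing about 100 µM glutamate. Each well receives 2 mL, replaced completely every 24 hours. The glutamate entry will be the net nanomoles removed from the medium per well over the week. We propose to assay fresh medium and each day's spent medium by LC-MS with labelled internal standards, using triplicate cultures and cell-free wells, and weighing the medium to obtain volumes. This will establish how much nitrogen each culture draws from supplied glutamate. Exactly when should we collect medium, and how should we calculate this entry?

Does this entry need a steady uptake rate? Each well gets about 200 nanomoles of glutamate daily, and an avid culture could exhaust that early, though results on such rapid depletion differ between labs. A 24-hour sample would then underestimate its rate. But you want an amount. What went in minus what came out gives that amount, whatever happened in between. Growth during the week doesn't disturb it either, since every interval is measured.

What if the cells also release glutamate? Glioblastoma cells can make it from glutamine and export it in exchange for cystine. That would matter for gross uptake. Your entry is defined as net removal, so release belongs in it. A negative value simply means net export.

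Could the medium change without cells? Evaporation concentrates it, but weighing handles that. Chemical formation or loss of glutamate should be small, and the cell-free wells capture it. There are no serum enzymes to consider. Labelled standards cover differences in ionization between fresh and spent medium.

I am confident, then, that the proposed sampling works without extra time points. Sample the fresh medium at each feed, at 0, 24, 48, 72, 96, 120 and 144 hours. Collect all the spent medium at 24, 48, 72, 96, 120, 144 and 168 hours, immediately before any refeeding. Treat the cell-free wells identically.

How do I get the entry? For each well and day, I take fresh concentration times volume added, minus spent concentration times volume recovered. Micromolar times milliliters gives nanomoles. I subtract the mean of the same difference in the cell-free wells. Then I sum the seven values for each well, keeping their signs, and report the mean and spread of the triplicates. Glutamate has one nitrogen atom, so that sum is also the net nanomoles of nitrogen drawn from medium glutamate that week.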